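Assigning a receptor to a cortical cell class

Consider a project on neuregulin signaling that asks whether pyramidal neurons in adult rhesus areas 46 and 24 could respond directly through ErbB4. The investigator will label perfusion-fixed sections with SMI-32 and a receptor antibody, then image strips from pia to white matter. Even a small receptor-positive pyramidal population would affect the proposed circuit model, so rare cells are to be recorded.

Most people would begin by scoring every double-labeled profile as pyramidal. In these areas, however, SMI-32 also marks the dendrites of some large multipolar ErbB4-positive cells, while most SMI-32 cells lack the receptor. The conclusion could therefore rest on cells that do not look pyramidal. They are probably interneurons, but could be atypical excitatory neurons or ones cut at an angle. Sparse overlap needs support from both a second marker and cell shape.

1. Prepare two sets of sections from each area. Combine mouse SMI-32 (1:2000) with rabbit anti-ErbB4 mAb-10 (3 µg/ml) on one, and rabbit anti-neurogranin (1:2000) with mouse anti-ErbB4 mAb-77 (3 µg/ml) on the other.

2. Look for receptor in neurogranin-positive cells. A negative result has limits, since this set samples other cells, gives weaker ErbB4 staining and misses some principal neurons. As a precaution, verify that the large ErbB4 cells can still be seen. Alternatively, try one receptor antibody and protocol throughout, with markers from a different host.

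3. Trace the double-labeled dendrites to their origins by confocal microscopy. Look for a pyramidal soma and a dominant apical dendrite, and assign no class to disconnected fragments. Shape is a practical criterion, although its superiority to other tests is unproven.

4. For a direct test of identity, repeat the SMI-32 pairing with anti-GAD67 from a third species. Include single stains for bleed-through, and compare neighboring pyramidal cells and interneurons. Examine individual optical planes so that encircling terminals are not mistaken for cytoplasmic signal. GAD67 within the soma supports an interneuron and excludes the cell from pyramidal counts. A negative stain, or failure to find double-labeled cells again, confirms nothing. Parvalbumin is weaker evidence because it occurs in some pyramidal neurons.

5. Name the cells. Use "multipolar neurons" when neither shape nor neurogranin indicates pyramidal identity, reserve "interneurons" for GAD67-positive cells, and list disagreements as unresolved. Add pyramidal ErbB4 to the circuit model only when both criteria support it.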